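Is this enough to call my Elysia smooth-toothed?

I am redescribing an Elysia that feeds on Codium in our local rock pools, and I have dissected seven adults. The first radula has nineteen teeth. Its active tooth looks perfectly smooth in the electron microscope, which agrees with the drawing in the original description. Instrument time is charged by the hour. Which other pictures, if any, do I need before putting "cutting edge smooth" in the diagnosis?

Most people would add two or three fresh teeth next to the active one and skip the descending limb as worn out. That covers only about a fifth of your radula and can give the wrong answer. Denticles may come and go along a single ribbon, turning up on a long-retired tooth even though the one in use is smooth.

Spend your hours on coverage. Lay each radula on its side, shoot an overview and number away from the active tooth both ways. Then take SEM close-ups of the full edge of every mature tooth you can see, through the ascending limb and right to the descending end. Call each denticulate, smooth or unscorable. Tilt before deciding on smooth, and put grimy, chipped or hidden edges under unscorable. Give denticulate out of scorable counts by limb for each slug.

If no denticles appear, say "smooth" and give the resolution and coverage. If you get both, say "smooth or finely denticulate within one radula", show numbered examples and support the diagnosis with other anatomy and DNA. Nobody yet knows how common that is, so check all seven. An old drawing of one tooth cannot settle it.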